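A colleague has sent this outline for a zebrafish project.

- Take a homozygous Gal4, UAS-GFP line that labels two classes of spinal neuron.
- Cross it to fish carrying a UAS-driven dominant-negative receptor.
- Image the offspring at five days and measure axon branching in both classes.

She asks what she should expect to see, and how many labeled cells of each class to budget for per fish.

Both classes may appear, but don't budget from the parents' pattern, because the offspring will carry half as many driver and reporter copies.

Halving the dose can hide a cell type. In third instar Drosophila, the RRa-Gal4 driver-GFP chromosome labels the motor neurons aCC and RP2 with two copies, but essentially only aCC with one. Even there, results differ between labs. For your fish line, this is a risk to check.

Raise one-copy and two-copy fish in parallel, image them on day five at identical settings, and count each class. If both appear with one copy, use those counts for your budget. If one appears mainly with two copies, use homozygotes to see it.

An unlabeled cell might still express the receptor, or have done so earlier, so test separately whether the construct acts in each class in the final genotype. Where it doesn't, try two driver copies first and retest. Run the small comparison now, and keep the simple cross for every class that it demonstrably reaches.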